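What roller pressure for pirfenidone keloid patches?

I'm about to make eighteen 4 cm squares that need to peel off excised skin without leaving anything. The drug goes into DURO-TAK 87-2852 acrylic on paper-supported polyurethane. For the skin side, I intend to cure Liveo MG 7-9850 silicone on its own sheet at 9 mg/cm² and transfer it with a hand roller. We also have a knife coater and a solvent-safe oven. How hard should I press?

Best answer: Save the roller for the release liner. When finished MG 7-9850 is pressed onto pirfenidone-loaded DURO-TAK 87-2852, the bond is too weak, and the silicone stays behind as the patch comes away. You need to cure it on the drug layer itself.

Dry the acrylic for an hour at 80 °C and let it cool. Combine the two silicone parts 1:1, degas, and knife-coat the liquid over the acrylic within 30 minutes. Give it 20 minutes at 80 °C, roll on a low-density polyethylene liner, and cut.

Raise your coat weight too. With this cure, layers of 10 mg/cm² or less still detach, so your 9 won't do. Aim for 15–20, which you can verify by subtracting the weight of an uncoated disc from that of a matching coated one and dividing by the area. Pirfenidone release hardly shifts between 10 and 20 mg/cm².

Make a few strips first, stick them to a glove, and pull them off. Once they leave no residue, make your eighteen squares.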